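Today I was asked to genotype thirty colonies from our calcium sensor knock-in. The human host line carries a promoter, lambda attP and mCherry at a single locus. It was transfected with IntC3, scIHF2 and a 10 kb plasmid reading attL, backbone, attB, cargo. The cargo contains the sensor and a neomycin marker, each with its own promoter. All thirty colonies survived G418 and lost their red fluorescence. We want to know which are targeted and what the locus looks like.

My first instinct is to amplify attP × attB junctions, but that could make me discard the targeted clones. Given both donor sites, IntC3 tends to join attP to attL without first removing the backbone. I will therefore open the circle at attL. Since POP′ × BOP′ gives POP′ and BOP′, I expect no attR:

pad promoter – attP – backbone – unused attB – cargo – attL – mCherry.

My main PCRs will pair the pad promoter with the backbone, and the cargo's far end with mCherry. Alongside them I will test promoter to cargo start, and backbone to mCherry. Whole-plasmid entry through attB gives short products in those last two reactions. A backbone-free circle gives short products joining both cargo ends to the pad.

The independently driven marker works by any route, and color loss proves none, so perhaps only a third of these colonies will be confirmed. I will subclone positives, sequence both junctions, check internal order by PCR, and count copies with a Southern fragment reaching the genomic flank. Evidence for the preference is narrow, so my own junction sequences will decide.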